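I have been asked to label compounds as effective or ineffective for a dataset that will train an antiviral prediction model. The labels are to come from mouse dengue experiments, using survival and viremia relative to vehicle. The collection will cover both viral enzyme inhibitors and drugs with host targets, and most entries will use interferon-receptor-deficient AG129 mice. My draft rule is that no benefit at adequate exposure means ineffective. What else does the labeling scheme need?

The entries to watch are those that pair a host target with a mouse missing an immune pathway. My rule would call trifluoperazine ineffective, although it inhibits dengue in wild-type macrophages and loses that activity in AG129 macrophages. If other compounds share this behavior, I would be training the model to predict a property of the strain.

For each host-directed failure, I need to find or request a drug-versus-vehicle comparison in bone marrow-derived macrophages from AG129 and wild-type mice. It should cover viral RNA and infectious titer, normalized within each strain, with viable cells and productive infection. Whether a gap comes from missing interferon signaling or from genetic background, I would assign the same label.

Activity in AG129 cells plus an adequately exposed animal failure earns an ineffective label. Activity in wild-type cells alone earns neither label, since the drug might still fail in an intact host. I will add an unresolved category for those compounds and for unchecked ones, exclude it from training, and refer the wild-type-only responders for testing in interferon-competent primary human cells.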